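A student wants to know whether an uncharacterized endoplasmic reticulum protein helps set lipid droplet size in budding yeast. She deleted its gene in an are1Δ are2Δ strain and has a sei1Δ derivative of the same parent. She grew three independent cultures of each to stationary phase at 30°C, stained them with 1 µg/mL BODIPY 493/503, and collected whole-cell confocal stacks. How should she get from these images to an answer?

Start with how a size defect becomes visible. A cell makes neutral lipid, and assembly proteins divide it among droplets. Faulty assembly shows up as wrongly sized portions, but only if there is enough lipid to divide.

That requirement is poorly met in dga1Δ lro1Δ yeast, which store only steryl esters. At 30°C their droplets are so sparse and small that even seipin loss looks mild. They need 24 hours at 37°C to build up ester and expose the defect.

Her parent, however, is are1Δ are2Δ. It lacks steryl ester synthesis and still makes triacylglycerol. Such cells show strong seipin defects at 30°C, and warming does not enlarge their droplets. Her existing images are suitable, and the usual analysis follows from how they were formed.

1. Droplets lie at different depths, so make a maximum projection of each stack.
2. The dye makes them brighter than the cytoplasm, so threshold all images by one rule. Neighbors can touch, so split them by watershed.
3. Single droplets are nearly spherical, so keep objects with circularity 0.8–1.0 and use the fitted ellipse's major axis as the diameter. Clusters fail this filter, so look through the rejects.
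4. Abnormal sizes lie in the tails, so measure about 1,500 droplets per genotype across the three cultures.
5. Failed assembly can leave a cell empty, so count droplets in at least 100 cells per genotype, including zeros.
6. Tiny and giant droplets can cancel in an average, so compare full histograms in 0.05 µm bins. Fit Gaussian and log-normal curves and prefer the lower Akaike information criterion, AIC = 2k − 2 ln L, where k is the parameter count and L is the maximized likelihood.

If sei1Δ is plainly abnormal and her mutant matches its parent in each replicate, she can report no detectable effect on triacylglycerol droplets under these conditions.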